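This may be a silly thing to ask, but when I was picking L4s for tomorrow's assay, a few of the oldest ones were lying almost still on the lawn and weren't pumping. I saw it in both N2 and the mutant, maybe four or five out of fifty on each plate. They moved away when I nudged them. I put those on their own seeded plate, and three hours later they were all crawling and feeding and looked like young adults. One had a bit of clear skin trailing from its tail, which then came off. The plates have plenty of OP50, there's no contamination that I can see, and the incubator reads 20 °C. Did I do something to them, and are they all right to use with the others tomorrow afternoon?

You did nothing wrong. Those worms were in lethargus, the normal quiet period of two to three hours before the final molt, when pumping stops. The clear skin was the old cuticle coming off.

They're fine to use tomorrow afternoon, as they're only a few hours ahead of the others and will also be day-one adults. Keep them fed at 20 °C and treat both strains alike. If you ever need tighter staging, pick mid-L4s, which have a clear crescent at the vulva with a small dark spot inside.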